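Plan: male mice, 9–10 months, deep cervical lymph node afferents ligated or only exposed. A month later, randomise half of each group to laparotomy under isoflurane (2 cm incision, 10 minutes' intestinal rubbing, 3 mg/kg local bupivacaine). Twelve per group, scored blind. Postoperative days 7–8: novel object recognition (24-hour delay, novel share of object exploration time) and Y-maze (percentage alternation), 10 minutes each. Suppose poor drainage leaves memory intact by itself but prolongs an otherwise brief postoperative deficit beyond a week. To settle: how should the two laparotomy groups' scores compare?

The comparison depends on which effects of surgery remain at days 7–8. Isoflurane clears within hours, bupivacaine wears off over a similar period, and ileus and wound pain largely subside in roughly one to three days. Under the supposition, the brief memory deficit in sham-ligated mice has also resolved by testing, while the deficit in ligated mice persists.

Reduced movement or interest in objects could distort the scores. However, testing comes several days after the expected physical recovery and over five weeks after the neck operation, and both groups have had the same abdominal surgery. Both scores are also proportions. As a rough illustration, a mouse that explores for 20 seconds instead of 40, or enters 20 arms instead of 40, gives a noisier score with much the same expected value. Serious distortion would require activity to fall to a few seconds of exploration or a handful of entries, which is unlikely in ten minutes at this stage. The totals collected during scoring would reveal it.

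The limited range of the tasks could also hide a difference. Healthy mice typically score roughly 60–70% on each, against a chance level of about 50%, so even severe impairment costs only 10–20 points. With a rough standard deviation of 10 points and twelve mice per group, the standard error of the difference is about 4 points. A loss of 12–15 points should therefore be detectable, although one of 5 could be missed. Mice aged 9–10 months should still perform well enough to leave that room.

The ligated laparotomy group should score lower than the sham-ligated laparotomy group on both novel object preference and alternation. Rough expectations are 50–55% for the ligated mice and 60–70% for the sham-ligated mice, with the latter resembling the two groups spared laparotomy.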